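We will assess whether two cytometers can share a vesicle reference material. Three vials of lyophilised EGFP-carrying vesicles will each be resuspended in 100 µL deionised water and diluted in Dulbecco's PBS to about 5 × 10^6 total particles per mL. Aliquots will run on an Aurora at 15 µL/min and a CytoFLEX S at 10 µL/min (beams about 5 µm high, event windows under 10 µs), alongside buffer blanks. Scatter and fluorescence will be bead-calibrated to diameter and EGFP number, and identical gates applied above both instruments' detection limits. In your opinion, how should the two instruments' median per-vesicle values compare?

Let's start with whether each event is really one vesicle, since several crossing the laser together would look larger and brighter. At 5 × 10^6 particles per mL, we deliver about 1,250 per second on the Aurora and 830 on the CytoFLEX. With windows under 10 µs, the chance of a second particle sharing an event is at most roughly 1.3% and 0.8%. That count covers total particles, including those too dim to trigger. We would need ten or more times the concentration to shift a median appreciably, so we can set coincidence aside.

Next, could the instruments be sampling different populations? A more sensitive cytometer would normally see more small, dim vesicles and report lower medians. However, we are applying identical gates in calibrated units above both detection limits, which removes that difference. Converting scatter to diameter still depends on collection optics and an assumed refractive index, so we should model each instrument's optics using the same vesicle assumptions. Residual error should be modest.

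We should therefore expect closely matching median diameters and EGFP numbers, within calibration uncertainty, roughly 10% for diameter and a few tens of percent at most for fluorescence. That would support sharing the reference material within the gated range.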